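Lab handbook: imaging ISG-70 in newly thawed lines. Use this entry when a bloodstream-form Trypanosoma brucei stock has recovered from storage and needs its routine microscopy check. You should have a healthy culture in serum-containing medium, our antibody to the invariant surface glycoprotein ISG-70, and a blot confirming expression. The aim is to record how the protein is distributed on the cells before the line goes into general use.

Most people would fix at 37°C to preserve the natural distribution. This can erase ISG-70 staining, probably by cross-linking the variant surface glycoprotein (VSG) coat over it, and Triton will not bring it back.

1. Cool the centrifuge to 4°C, and put buffer and 6% paraformaldehyde on ice. Even room-temperature fixation may cost signal.
2. Use PBS, pH 7.5, with 10 mM glucose and 40 mM sucrose as the buffer, since starved cells can shed VSG.
3. Immediately add five volumes of it to the culture, pellet, and wash cold to remove serum. **Chilling first matters most**, because cold fixation seems to preserve gaps that admit antibodies.
4. Resuspend gently in cold buffer, add an equal volume of fixative, and hold at 0°C for 10 minutes, so the coat sets while cold.
5. Wash twice in cold buffer to remove fixative, then attach the cells to poly-lysine.
6. Block for an hour in 5% BSA with 0.1 M methylamine to limit background, then stain. Room temperature is now fine, because the coat is fixed.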